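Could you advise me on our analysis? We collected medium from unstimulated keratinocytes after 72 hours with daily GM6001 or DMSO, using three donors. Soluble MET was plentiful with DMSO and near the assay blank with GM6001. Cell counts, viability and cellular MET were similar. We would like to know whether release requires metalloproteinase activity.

Go ahead with the ordinary inhibitor analysis. Long, unstimulated collections cause trouble when shedding survives the drug, because that cannot exclude ADAM17 and stable knockdown must settle it. Your signal fell almost to blank in healthy cells, so there is no negative result to distrust.

Subtract the blank, normalize to cell count, and calculate 1 − (GM6001 ÷ DMSO) for each donor. Report the mean with its confidence interval, and describe the release as metalloproteinase-dependent. GM6001 does not identify the individual enzyme, but your question does not require that.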